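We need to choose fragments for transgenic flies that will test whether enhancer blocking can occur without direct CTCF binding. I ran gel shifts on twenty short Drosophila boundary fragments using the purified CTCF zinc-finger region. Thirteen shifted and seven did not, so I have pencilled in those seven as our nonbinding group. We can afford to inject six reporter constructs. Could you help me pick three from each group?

Retest the seven unshifted fragments with full-length GST-CTCF before ordering any injections. The finger region of fly CTCF can pass over sites that the complete protein binds, so your nonbinding group may contain real targets. If one then blocked an enhancer, you could wrongly conclude that it did so without binding CTCF. There is no dependable miss rate to correct by, so each fragment needs checking.

1. Put the whole coding region into a GST vector and purify the fusion from E. coli. Bacterial expression supplies sufficient active protein. Make sure the product, calculated at roughly 120 kDa, is undegraded, and induce at a lower temperature if necessary.

2. Prepare labelled 150–250 bp probes covering the seven fragments. Add a known site and an unrelated sequence, and test GST by itself too.

3. Titrate from a starting point of 0.2 µg of fusion. Nanograms divided by kDa gives picomoles, so this is about 1.7 pmol. Match that molar amount in any fingers-only lanes.

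4. Give the reactions 15 minutes at room temperature in pH 7.4 PBS with 10% glycerol, 0.1% NP-40, 1 mM DTT, 5 mM magnesium chloride, 1 mM zinc chloride and 200 ng/µl poly(dI-dC).

5. Electrophorese through 3.5% native polyacrylamide in TAE at 12 V/cm, allowing three hours at 4°C.

6. If the controls are clean, move every newly shifted fragment into the binding group. Settle doubtful specificity with a motif mutation. Keep as nonbinders only those unaffected throughout a titration that shifts the known site.

7. Check your shortlist by chromatin immunoprecipitation in the relevant tissue, because even a strong motif that binds in a tube may be vacant in cells.

Then choose three from each revised group, matching their lengths where possible. If fewer than three nonbinders remain, screen more candidates with the full-length protein to fill the places.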